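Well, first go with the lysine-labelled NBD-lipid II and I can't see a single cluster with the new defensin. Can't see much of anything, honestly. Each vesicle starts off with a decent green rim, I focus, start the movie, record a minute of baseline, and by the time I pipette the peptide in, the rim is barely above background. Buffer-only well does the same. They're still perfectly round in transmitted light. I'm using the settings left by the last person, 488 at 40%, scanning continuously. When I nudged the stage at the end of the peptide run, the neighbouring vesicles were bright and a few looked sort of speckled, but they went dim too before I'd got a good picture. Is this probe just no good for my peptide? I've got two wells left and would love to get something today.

The probe is probably fine, and you're bleaching it. NBD fades quickly, and continuous scanning at 40% is a lot. The buffer well fades too, while the unscanned neighbours stay bright, which points squarely at the laser. Those speckled neighbours may well be your clusters.

Before using either remaining well, work out gentler settings on fresh fields in the buffer well:

- Drop the 488 to about 1 to 2%, open the pinhole to around 2 Airy units, raise the gain and collect roughly 500 to 600 nm.
- Use 512 by 512 pixels, a fast scan, modest zoom and little or no averaging.
- Find and focus in transmitted light, using the lamp or a weak red laser, because the transmitted detector may otherwise be using the 488.
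- Take 20 single frames of one vesicle. If the rim loses more than about 10%, reduce the exposure further.

Then go back to the peptide well, if it hasn't dried out, and take single shots of untouched fields. Today's picture may already be sitting there. Compare it with untouched buffer fields at identical settings, since speckles only count if they are rare without peptide.

For the first fresh well, skip the movie. Photograph about ten vesicles, add the defensin gently with the laser off, and image new fields at roughly 2, 5, 10, 20 and 30 minutes. Score the fraction that are speckled, aiming for 20 to 30 vesicles per condition. Take a frame near the top of a few as well, where patches are often easier to see than at the equator.

If that works, use the last well for a repeat, following one vesicle at a frame every 30 to 60 seconds. If the rims stay bright but smooth, use it for three to five times more peptide. Only if those are smooth too would I suspect the lysine label, which can interfere with clustering by peptides that bind the stem. You could check that later with NBD at the far end of the lipid tail, or by AFM with unlabelled lipid II. Should NBD prove too dim at safe settings, stick to single brighter snapshots today and try lipid II with a sturdier dye, such as Atto 488, next time.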